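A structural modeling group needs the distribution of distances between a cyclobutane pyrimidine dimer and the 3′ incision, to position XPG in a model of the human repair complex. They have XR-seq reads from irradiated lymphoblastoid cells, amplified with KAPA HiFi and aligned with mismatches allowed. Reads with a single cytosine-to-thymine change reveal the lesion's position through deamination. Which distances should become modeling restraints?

Consider a fragment cut d nucleotides beyond its lesion. If it receives a 3′ adapter, trimming recovers its end, and we measure d.

If ligation fails, KAPA HiFi may still extend a primer annealed to insert bases resembling the adapter's start. Those bases now pass for adapter and are trimmed, and anything beyond them is lost. We measure d − k, where k is roughly three or more. Raw distances would thus pull XPG toward the lesion.

Three consequences follow. First, affected reads tend to be short, and the reference immediately downstream on their strand matches the adapter's first three bases. Second, genuine ends should match with probability p = f₁ × f₂ × f₃, using those bases' background frequencies. With m(L) as the matching fraction at length L, mispriming drives m(L)/p well above one at short lengths. Third, k is unknown, so no shift can repair a read.

Given that enrichment, delete matching reads across all lengths and derive restraints from the rest. Any excess of deamination marks 1–3 nucleotides from the end should shrink, leaving most at 4–10.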